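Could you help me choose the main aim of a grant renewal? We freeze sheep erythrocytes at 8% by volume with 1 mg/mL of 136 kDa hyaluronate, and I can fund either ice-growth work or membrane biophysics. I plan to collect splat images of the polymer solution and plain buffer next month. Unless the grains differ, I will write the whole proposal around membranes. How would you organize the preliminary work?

Base the choice on splats that contain your erythrocytes. With your materials, polymer and cells together give grains around 40% smaller than buffer, while each separately looks inactive. Your planned images would steer the grant away from an effect present in the suspension you freeze.

Keep your two solutions, and add a version of each containing 400 μL of washed cells per 5 mL of solution. Prepare all four independently at least three times. Splat 6 μL from about 1.5 m onto a slide at −78 °C, allow 20 minutes at −8 °C, and average the ten largest grains per field. Judge polymer plus cells against buffer plus cells. Because cells could hide a difference, confirm that a known inhibitor works in their presence as well as their absence.

If both pairs are negative with working controls, lead with membranes. If the polymer reduces grain size with cells, its contribution to survival becomes the open question, so make that your main aim and budget for assays containing cells.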